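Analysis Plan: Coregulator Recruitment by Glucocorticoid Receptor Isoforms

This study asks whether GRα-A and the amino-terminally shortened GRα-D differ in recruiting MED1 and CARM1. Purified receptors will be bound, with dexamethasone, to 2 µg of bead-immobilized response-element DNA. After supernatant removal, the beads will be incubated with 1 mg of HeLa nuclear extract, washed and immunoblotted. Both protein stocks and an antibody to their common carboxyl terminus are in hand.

Coactivator signal in a DNA pulldown can rise and then fall with receptor input, even below template capacity and after supernatant removal. Because isoforms with similar DNA binding may peak several-fold apart, equal loading could reverse their apparent ranking. Evidence for this behavior is sparse, so we will determine both curves directly.

Each isoform will undergo the full procedure at twofold intervals from 0.06 to 4 µg, with other conditions fixed and a no-receptor control. SRC-2 will serve as the benchmark, and the DNA end-binding protein Ku70 as the loading control. The working input for each isoform will be the lowest yielding near-maximal SRC-2 above background, provided SRC-1 also recovers well. A maximum at either boundary will trigger a wider series.

Three independent pulldowns at these inputs will be compared on one gel. For MED1 and CARM1, we will report absolute recovery and (signal − no-receptor signal) / receptor retained after the final wash. Neither will be interpreted as affinity. Isoform differences will be checked at flanking inputs and by chromatin immunoprecipitation.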